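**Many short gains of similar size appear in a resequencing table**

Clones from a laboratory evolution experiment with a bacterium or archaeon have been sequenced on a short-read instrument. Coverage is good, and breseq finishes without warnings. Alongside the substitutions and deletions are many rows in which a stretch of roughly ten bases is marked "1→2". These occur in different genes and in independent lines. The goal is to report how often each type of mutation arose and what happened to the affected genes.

**Likely cause**

If the organism has active insertion sequences (IS), each row may represent a whole element. Many elements copy their target site on entry, and breseq sometimes reports only that copy, with no mobile-element label. Taking the row literally turns a kilobase-scale interruption into a small indel.

**Remedy**

1. List all short one-to-two calls before totalling indels. Compare their sizes with the target duplications made by your organism's elements. If those are undocumented, the same size appearing at unrelated loci is your clue.
2. Treat every match as a probable IS insertion until shown otherwise. This makes the largest difference to the totals, and it applies equally to apparently in-frame calls.
3. Examine reads at each site, with their clipped portions and mates. Expect an insertion to join the left flank to one end of an element and the right flank to the other. Return a call to the indel class if reads hold both adjacent copies with unique sequence on each side.
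4. Run PCR on ancestor and mutant at the sites your conclusions depend on, and at examples of each size. Use unique flanking primers and an extension long enough for several kilobases. A barely shifted band suggests a tandem duplication. An element typically adds 0.5–2 kb, though some exceed 3 kb.
5. Read both ends of enlarged products by Sanger sequencing to determine the element, its direction and its repeats. Do not name it from duplication size.
6. Compute the new length as the original plus the element plus one target. Depict the gene as interrupted, with a repeat on either side of the element.
7. Report the duplication and its junctions as one mutation, marked as confirmed or inferred.

**Cautions**

Support for this rule is limited to one strain and an older breseq release, so use steps 3 and 4 to see how well it holds for you. Other releases or better annotation may name elements directly. Expansions of homopolymers or existing repeats usually reflect slippage, and some elements leave no duplication.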